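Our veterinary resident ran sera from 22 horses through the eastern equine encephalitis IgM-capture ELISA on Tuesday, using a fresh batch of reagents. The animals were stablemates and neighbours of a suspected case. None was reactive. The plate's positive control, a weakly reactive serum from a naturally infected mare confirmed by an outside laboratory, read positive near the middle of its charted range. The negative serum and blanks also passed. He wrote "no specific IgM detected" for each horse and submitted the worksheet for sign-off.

The usual first move is to check the controls against their limits and sign if they pass. Here that is the correct one.

It would fall short if the positive control were an artificial stand-in, for example biotinylated IgM, which produces signal without involving the viral antigen or the antibody that detects it. A bad batch could then satisfy the acceptance criteria while turning all infected horses negative.

This worksheet, however, lists serum from an independently confirmed infection. The mare's IgM has no route to a signal except the one used by the test samples, so her result demonstrates that the fresh reagents worked from capture to colour. Because her serum is weak, a substantial decline in performance should have pulled it down, and it read where it normally does.

I have approved the 22 reports as written, with no further assay checks. The standard comment applies: a horse sampled very early may not yet have made IgM, so any animal that develops signs should be examined and bled again.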